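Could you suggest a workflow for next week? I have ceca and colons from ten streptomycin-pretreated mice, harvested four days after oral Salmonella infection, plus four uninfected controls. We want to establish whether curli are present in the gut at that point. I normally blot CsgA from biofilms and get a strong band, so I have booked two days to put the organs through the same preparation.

What catches my eye is that your preparation was developed for biofilms. Its single formic acid exposure can leave virtually all tissue curli too aggregated to enter a gel. Book the whole week, because you need three successive exposures, each dried down.

On Monday, pulverize each organ under liquid nitrogen. Boil 50 mg for 10 minutes in 500 µL SDS sample buffer, centrifuge (25,000 × g, 5 minutes), and rinse the pellet twice with water. Suspend it in 500 µL of 90% formic acid in the hood, hold at −80°C for an hour, and dry for 24 hours on an acid-compatible lyophilizer.

On Tuesday and Wednesday, add fresh acid, refreeze and dry again.

On Thursday, take up the residue in 50 µL sample buffer, clarify, and run 20 µL straight away without heating. Blot the stacking gel too. Look for monomer (15–17 kDa) and dimer. If only the well lights up, and your uninfected wells are clean, treat that material further.

Support for three rounds is limited, so check a once-treated aliquot alongside. Your biofilm band cannot show that the tissue fibers came apart.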